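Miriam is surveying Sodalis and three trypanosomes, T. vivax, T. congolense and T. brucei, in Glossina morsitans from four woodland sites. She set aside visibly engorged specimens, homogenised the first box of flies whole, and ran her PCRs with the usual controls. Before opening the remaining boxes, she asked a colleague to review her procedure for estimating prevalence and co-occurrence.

PCR gives the same band whether a trypanosome was established in the fly or simply arrived in its food. That dietary DNA reportedly remains detectable in the abdomen for as long as eight days, whereas the head clears within one. Because tsetse can feed about every three days, discarding engorged flies does not solve the problem. A flat abdomen may still hold residue.

For the remaining boxes, Miriam should detach each head and proboscis with a new blade, freeze it in liquid nitrogen, crush it and column-purify the DNA into about 60 µL. ITS1 PCR on that eluate detects all three trypanosomes, and haemolysin PCR detects Sodalis. She need not add the body for the sake of T. brucei, which turns up in heads much more often than its rarity in dissected salivary glands implies.

The first box should be reported separately. Head results approximate infection, without proving transmissibility or capturing infections restricted to the midgut. Evidence on clearance is limited, so she could also test some matching abdomens, reading abdomen-only positives as either residue or immature infection.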